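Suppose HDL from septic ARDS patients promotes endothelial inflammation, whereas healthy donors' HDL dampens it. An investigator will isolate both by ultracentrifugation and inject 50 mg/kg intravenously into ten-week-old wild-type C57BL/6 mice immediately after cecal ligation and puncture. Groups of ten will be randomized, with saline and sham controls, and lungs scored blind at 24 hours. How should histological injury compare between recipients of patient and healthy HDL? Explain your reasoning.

Cecal ligation and puncture causes polymicrobial sepsis, which activates the pulmonary endothelium. Adhesion molecules recruit neutrophils and the barrier becomes leaky, producing the cellular infiltration, septal thickening and edema that are scored histologically. Intravenous HDL reaches this endothelium directly, so a preparation that promotes inflammation should aggravate these changes, while one that dampens it should lessen them.

Wild-type mice already carry abundant HDL, so it is reasonable to ask whether their own particles would swamp the injected ones. That would require the dose to be small relative to the existing pool. A 25 g mouse receives 1.25 mg into a little over 1 ml of plasma, giving roughly 1 mg/ml, which is of the same order as its own HDL protein concentration. The human material will therefore form a substantial share of circulating HDL and persist for hours while the injury develops. Both groups also start with the same endogenous pool, so it should not erase the contrast between them.

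Randomization and blind scoring make the comparison fair, although the size of the difference cannot be predicted from the information given. Shams should show minimal damage, and saline-treated septic mice will probably fall between the two HDL groups.

**At 24 hours, mice given patient HDL should have higher lung injury scores than mice given healthy HDL.**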